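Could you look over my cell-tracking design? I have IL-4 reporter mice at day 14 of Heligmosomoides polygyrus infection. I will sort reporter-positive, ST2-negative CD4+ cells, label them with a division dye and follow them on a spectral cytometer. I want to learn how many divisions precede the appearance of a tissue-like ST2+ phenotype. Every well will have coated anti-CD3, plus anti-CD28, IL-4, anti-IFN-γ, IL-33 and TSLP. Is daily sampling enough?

Daily sampling is reasonable, but first take anti-CD3/CD28 out of your main condition. Your sorted cells were primed in the mouse and now need a tissue signal. The antibodies reduce the proportion and count of ST2+ cells despite added IL-33, so you would be tracking a transition while suppressing it.

1. Put labeled cells in uncoated wells at 0.5 million/mL in complete RPMI.
2. Supply human IL-2 at 100 U/mL and mouse IL-33 at 25 ng/mL from day 0. You do not need IL-4 or anti-IFN-γ.
3. Drop TSLP, which improves recovery only when IL-25 accompanies it.
4. Keep IL-2 alone as one control, and three days of anti-CD3/CD28 with IL-2 and IL-33 as another.
5. Sample through day 5, recording dye dilution and absolute GATA3+ST2+FOXP3− counts.

ST2+ cells should accumulate gradually to around half the culture. Check CCR8 and amphiregulin as well. These markers support a resemblance to tissue Th2 cells, although they cannot show that the cells would take up residence.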